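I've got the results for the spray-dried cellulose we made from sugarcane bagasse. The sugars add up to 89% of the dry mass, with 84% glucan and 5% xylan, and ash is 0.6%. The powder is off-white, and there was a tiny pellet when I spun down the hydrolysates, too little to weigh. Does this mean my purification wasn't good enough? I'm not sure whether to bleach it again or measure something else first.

Probably not, and I wouldn't bleach again yet. A total of 89% is respectable for bagasse cellulose, and much of the gap may be analytical. There are three likely contributors.

1. Some sugar is always lost during hydrolysis, and the powder quickly picks up around 5% moisture. If you haven't already, correct with sugar recovery standards and measure moisture on a separate portion at 105 °C. Run a fine microcrystalline cellulose alongside, which should total about 95% or more.

2. Some cellulose may not have dissolved, because spray drying can make compact agglomerates that acid penetrates slowly. A pale pellet points this way. Ball mill and dry the powder, give it four hours in 72% sulfuric acid at room temperature with occasional stirring, and see whether glucan rises.

3. A few percent of lignin may remain, which would fit the off-white colour and a brown pellet. In a 5 mg sample, 5% lignin is only 0.25 mg, so an unweighable pellet can still matter.

One larger hydrolysis should separate these. Treat 300 mg portions with 3 mL of 72% acid, in duplicate, giving the unmilled powder your usual treatment and the milled powder four hours at room temperature. Add 84 mL of water and autoclave for an hour at 121 °C. Collect the residue on a preweighed glass fibre filter, then wash, dry and weigh it. Measure sugars in the filtrate, and estimate acid-soluble lignin by UV, since bleaching can leave much of the remaining lignin in that form.

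If the longer treatment gives more glucan and less residue, the hydrolysis was at fault. Four hours is only a starting point for bagasse cellulose, so shorten it if xylose falls. If lignin stays above about 2 to 3% and your application needs less, bleach a small portion first. If the residue is negligible and the total remains low, try a kappa number as an independent lignin check.

The 5% xylan is normal and fine for many uses. Should you need it lower, alkali extraction will do more than bleach, but stay around 5% sodium hydroxide to avoid forming cellulose II.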